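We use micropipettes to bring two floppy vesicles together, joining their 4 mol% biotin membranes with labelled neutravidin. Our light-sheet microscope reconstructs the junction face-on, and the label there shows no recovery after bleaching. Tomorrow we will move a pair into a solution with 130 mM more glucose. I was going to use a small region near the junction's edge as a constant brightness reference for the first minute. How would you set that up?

Use an unshocked pair as your reference, because that edge should develop dark holes. Bleaching probes only diffusion. Osmotic blisters stretch lipid-anchored bonds and drive them aside intact far more forcefully. Your dense packing makes the holes small and peripheral, but they still empty of linker.

Image a lipid dye alongside neutravidin immediately after transfer, and match holes to bulges. Evidence for bond conservation is limited, so integrate background-subtracted linker fluorescence across the whole adhered area. An unchanged total supports displacement, whereas a decline beyond photobleaching suggests breakage.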